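Oocyst prevalence can overstate mosquito infectiousness in the heat

In at least one laboratory pairing of Anopheles gambiae and Plasmodium falciparum, most oocyst-positive mosquitoes held at a constant 30 °C from the blood meal onward fail to develop salivary gland sporozoites. Among survivors, the share that do develop them, called conversion, is near 100% at moderate temperatures but falls steeply above 28 °C, to roughly one in seven at 30 °C. The usual shortcut of treating oocyst prevalence as the infectious share therefore overstates it about sevenfold there.

Heat causes this loss, which is additional to its reduction of oocyst prevalence. Sporozoites that do reach the glands arrive sooner in the heat, so development speed gives no warning. Heat may damage established oocysts, but that is unproven: it could instead act earlier, leaving oocysts that are countable but never yield gland sporozoites. Do not assume that a late hot spell has the same effect as continuous heat.

By default, score glands as well as midguts above 28 °C, and estimate conversion separately from establishment and development speed. One workable recipe is to count oocysts at their expected peak, then dissect about 10–60 mosquitoes daily for sporozoites until prevalence plateaus, using larger samples and one-degree spacing near the temperature extremes. Fit both datasets jointly, treating gland positives as binomial with probability O × C × F(t). Here O is the probability of oocyst infection, C is conversion, and F(t) is the share of converting mosquitoes that are gland-positive by day t. This assumes that infected and uninfected mosquitoes survive equally well.

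In this pairing, oocysts remain a good proxy at moderate temperatures. Conversion may also fall near 17 °C, so score glands there too. With other strains, species, oocyst loads or fluctuating temperatures, the threshold and size of the drop could differ, so measure your own conversion rather than borrowing this value.

To check whether you can skip routine gland dissections, split one infectious feed between 25 °C and your hottest relevant temperature. Per group, dissect about 50 midguts shortly before oocysts burst, then about 50 mosquitoes for sporozoites on each of two late days (roughly 12 and 15 at 30 °C, a few days later at 25 °C). Sample more if few are infected, and later if prevalence is still rising. If gland prevalence matches oocyst prevalence, keep the shortcut. If it plateaus well below while the 25 °C group matches, use the gland-to-oocyst prevalence ratio as your conversion.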